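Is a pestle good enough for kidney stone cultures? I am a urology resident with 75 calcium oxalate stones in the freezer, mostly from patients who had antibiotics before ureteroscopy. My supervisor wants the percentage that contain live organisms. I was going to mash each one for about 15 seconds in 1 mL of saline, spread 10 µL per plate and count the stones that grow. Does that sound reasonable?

Your percentage would probably come out too low, with perhaps a quarter of the positive stones labeled negative. Each plate sees just 1% of the tube. A stone capable of giving three colonies can easily give none if most of its organisms remain inside unbroken pieces.

Use a bead beater instead. Weigh the fragment, add metal beads and 1 mL of sterile buffer in a reinforced tube, and shake it once for 15 seconds at roughly 8,000 rpm. Practice on spare stone until you know the shortest time that gives a slurry. People worry about killing the cells, but with one short run the improved release seems to outweigh that.

Put 10 µL on blood agar and 10 µL on MacConkey, and allow 48–72 hours at 37°C in 5% carbon dioxide. Multiply colonies by 100 for CFU/mL. Identify even lone colonies, checking them against stone-free blanks and the patient's urine results.

The size of the advantage is not firmly established, and longer grinding might reduce it. Randomizing weight-matched halves to the two methods would let you check.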